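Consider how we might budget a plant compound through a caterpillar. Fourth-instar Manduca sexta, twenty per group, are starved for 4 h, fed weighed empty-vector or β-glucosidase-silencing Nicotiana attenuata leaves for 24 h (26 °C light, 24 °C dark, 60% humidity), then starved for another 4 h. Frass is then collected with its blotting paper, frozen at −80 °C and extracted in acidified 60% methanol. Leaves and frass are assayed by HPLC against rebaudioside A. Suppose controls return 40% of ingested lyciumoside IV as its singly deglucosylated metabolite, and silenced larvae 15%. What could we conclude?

We are borrowing a food budget developed for dry matter and nitrogen, which assumes that we count everything eaten and that it stays unchanged once excreted. Do these glycosides qualify?

We might worry that enzymes or microbes keep removing glucose in warm frass. But the material has already passed through the gut, where most conversion should happen, and small pellets dry on blotting paper. Background breakdown would affect both groups, so to create a 25-point gap it would need to be both large and selective. That is unlikely, and any carried-over larval enzyme would still reflect the silencing. Spiking fresh frass would check the absolute recoveries.

We should also look at intake, because these leaves contain malonylated lyciumoside IV, which can release the parent compound in the alkaline gut. Omitting those forms would inflate both percentages, but with similar leaf profiles their ratio would hold. The same goes for response differences against rebaudioside A.

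So, given confirmed knockdown, we can conclude that the silenced β-glucosidase contributes substantially to deglucosylating lyciumoside IV, since metabolite excretion per unit eaten falls by about 60%. The remainder could reflect incomplete silencing or other enzymes. Whether this conversion is a detoxification needs separate evidence.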